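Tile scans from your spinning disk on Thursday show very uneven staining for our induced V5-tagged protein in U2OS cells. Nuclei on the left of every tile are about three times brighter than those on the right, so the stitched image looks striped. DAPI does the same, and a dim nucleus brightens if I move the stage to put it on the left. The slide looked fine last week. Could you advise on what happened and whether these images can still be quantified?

This is almost certainly uneven illumination or detection in the microscope, and your staining is probably fine. A nucleus that brightens when you move it shows that the gradient belongs to the field of view. Threefold from side to side is well beyond normal shading.

These are the likely causes, in order:

- The laser input to the spinning disk head may have shifted. This would affect all channels and objectives, and needs realignment by facility staff or an engineer.
- A dichroic, filter wheel, aperture or port selector may be partly in the light path. This often gives a sharper shadow, and reseating or reinitialising the part should clear it.
- A shading correction may have been switched off or used the wrong reference. Compare Thursday's settings with last week's.

The quickest check is to image a uniform dye solution or fluorescent plastic slide, then take a transmitted light image through the same disk and camera path. A gradient only in fluorescence points to excitation, while one in both suggests an obstruction or software correction. We should collect the fluorescent references before anyone adjusts anything, using Thursday's objective, channels and camera region.

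Your images can probably be quantified, provided the bright nuclei aren't saturated and the dim ones are clearly above background:

- Work from the raw tiles. Subtract the camera dark image from both tiles and references, then divide each tile by its channel's normalised reference before stitching.
- If the microscope has already been adjusted, estimate the shading from the tiles with BaSiC in Fiji.
- Plot corrected, background-subtracted nuclear intensity against horizontal position within the tile. Both DAPI and V5 should show no trend.

Avoid simply dividing V5 by DAPI, since shading varies with wavelength and DAPI varies with DNA content. If a slope remains, or you need to score weak expressers or small differences, reimage after the fix. Keep the slide dark at 4°C until then.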